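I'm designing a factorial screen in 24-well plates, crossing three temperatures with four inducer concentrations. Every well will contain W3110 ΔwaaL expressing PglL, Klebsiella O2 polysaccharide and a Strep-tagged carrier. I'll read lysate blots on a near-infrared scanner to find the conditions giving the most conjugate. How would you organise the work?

Measure conversion in your present host before filling any plates, because a limitation of the strain would affect every well. Scan an anti-tag blot of induced whole-cell lysate within the linear range, next to a transferase-free control. Divide the fluorescence of the ladder above the bare carrier by that of ladder and bare carrier together.

Removing waaL is sufficient for certain systems. With PglL and O2, though, the native wbbH-wbbL genes suppress glycosylation, and deleting them can move you from about one carrier molecule in ten modified to nine in ten. If your fraction is small, verify O2 production, then delete that block with lambda Red.

Why would genes from a broken O-antigen pathway matter? The mechanism isn't known. Their enzymes might compete for precursors or upset lipid-linked intermediates, or the deletion might change nearby gene expression or the ratio of transferase to carrier.

If most carrier is already modified, screen your current host. Otherwise, compare the knockout with its parent for conversion and yield per litre, and run the screen in the winner.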